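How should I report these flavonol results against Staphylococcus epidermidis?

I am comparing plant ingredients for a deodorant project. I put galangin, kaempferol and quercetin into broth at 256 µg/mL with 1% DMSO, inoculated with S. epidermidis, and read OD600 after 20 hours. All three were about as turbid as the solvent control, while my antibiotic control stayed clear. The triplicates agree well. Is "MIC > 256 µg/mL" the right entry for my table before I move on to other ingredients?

Best answer: For now, write "no inhibition at 256 µg/mL after 20 hours; MIC not determined." Your proposed entry assumes that lower doses would fail too. Against S. aureus, some flavonols can inhibit within a narrow window, with growth returning at just two to four times the MIC. A compound that works at 32 could therefore fail your test.

The evidence for this is limited, labs disagree even about the same compound, and it may not carry over to S. epidermidis. You can check your strain as follows.

1. Prepare each compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL. Skip nothing, because a window may cover only one or two dilutions. Keep the top doses, since other flavonols need them and some kill there without regrowth.
2. Hold DMSO constant. Include an inoculated solvent control, a medium blank and a cell-free compound blank at every concentration, so that color and precipitate are not counted as bacteria.
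3. Read every well and calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Judge each compound from its own series.
4. Keep any ingredient that reaches about 50% inhibition at any dose, whatever happens above it. Averaging across doses or forcing a sigmoid fit could erase a real hit.
5. Run those ingredients from 2 to 512 µg/mL, going lower if the bottom well is inhibited. Report the lowest concentration that reproducibly prevents growth as the MIC, and list any higher ones that permit growth.
6. If growth returns at higher doses, repeat the series with hourly OD600 readings for 24 hours. Reproducible curves separate a real window from a pipetting slip and expose inhibition that fades before morning.

If the bacteria grow throughout the series, you can enter "MIC > 512 µg/mL" and state the range tested.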